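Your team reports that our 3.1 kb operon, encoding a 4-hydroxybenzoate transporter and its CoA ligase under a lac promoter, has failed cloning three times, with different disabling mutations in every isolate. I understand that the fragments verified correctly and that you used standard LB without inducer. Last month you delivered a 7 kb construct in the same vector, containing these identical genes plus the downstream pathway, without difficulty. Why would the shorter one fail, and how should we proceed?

The likeliest explanation is that the shorter construct makes a toxic intermediate that the longer one removes. The lac promoter leaks without inducer, and LB can contain traces of 4-hydroxybenzoate or related acids. The transporter and ligase would turn these into CoA thioesters, which accumulate and tie up the cell's CoA when the downstream enzymes are missing. Different disabling mutations in every isolate strongly suggest selection against the working operon, although the mechanism is unconfirmed.

If your application allows, we suggest adding back the enzyme or enzymes from the 7 kb construct that consume the thioester and release CoA, on the same plasmid. Even low activity may suffice, since only traces of substrate are involved.

If you need the two genes alone, we would try a lacIq host at 30 °C, plating in parallel on defined glucose medium, LB with 1% glucose, and plain LB. Recovery on both glucose media would indicate that tighter repression is enough, while recovery only on defined medium would implicate an LB component. We would include small colonies, grow them in the same medium, and sequence the whole plasmid from the final preparation.

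If neither works, the shorter construct may simply express more transporter than the membrane tolerates, and we would move to a low-copy vector with a tighter promoter, such as the arabinose or rhamnose promoter. We could also supply the genes on separate plasmids.

The same selection could recur in your lab whenever the two genes share a cell, so keep them repressed, start from frozen stocks, and introduce any downstream genes first.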